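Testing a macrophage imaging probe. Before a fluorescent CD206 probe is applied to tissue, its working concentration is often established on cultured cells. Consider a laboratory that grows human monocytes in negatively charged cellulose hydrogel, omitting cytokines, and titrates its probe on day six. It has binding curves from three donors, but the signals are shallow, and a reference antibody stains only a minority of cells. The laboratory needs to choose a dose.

A useful titration needs receptor-rich cells, and these depend on which anionic group the fibrils carry. Phosphate yields roughly four-fifths positive cells, the usual commercial carboxylate about half as many, and sulfate fewer still. Regrow the monocytes in 0.5% phosphorylated gel. To avoid thinning it, add one part 10× PBS to 19 parts gel, then one part concentrated cells to 20 parts mixture. Because supporting evidence is limited, confirm induction against donor-matched unstimulated and M-CSF/IL-4 controls. Then titrate again, choosing the dose from binding that an unlabeled competitor displaces.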